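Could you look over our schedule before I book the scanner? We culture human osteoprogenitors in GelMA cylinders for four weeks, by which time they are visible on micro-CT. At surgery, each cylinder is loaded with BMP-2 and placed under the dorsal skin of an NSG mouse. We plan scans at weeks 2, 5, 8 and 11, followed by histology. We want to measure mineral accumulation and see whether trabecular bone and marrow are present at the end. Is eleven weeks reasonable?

Yes, keep the eleven weeks. A late endpoint is risky when a precultured hydrogel goes under the skin with no osteoinductive factor, because its mineral can be resorbed after the first few weeks. Your cylinders receive BMP-2 at surgery, so you can expect bone formation and a target that lasts. Stopping at week 3 would cut short the development of the tissue you want to examine.

I would run the study as follows.

1. Scan each cylinder before implantation and record its identity, so that every later measurement has its own baseline. Keep the BMP-2 dose and loading procedure consistent across cylinders.

2. Image at weeks 2, 5, 8 and 11 as proposed. Use the same voltage, voxel size and reconstruction settings throughout, and calibrate against a hydroxyapatite phantom.

3. Draw a region around each implant that excludes the mouse's skeleton. Apply a single mineral threshold to all scans, because changing it between sessions would create apparent gains or losses.

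4. Record mineralized volume and mean mineral density, and multiply them to obtain mineral content. Plot each implant's content over time, both directly and divided by its baseline. Account for repeated measurements, and for shared hosts if a mouse carries several cylinders.

5. Collect the implants after the final scan. A higher-resolution scan of the explants will show trabecular architecture better than the live scans do.

6. Section the tissue and look for bone matrix, embedded osteocytes and marrow spaces. CT alone cannot distinguish true bone from calcified gel. Leave some material undecalcified if you want to stain the mineral itself.

BMP-2 also recruits mouse cells, so use a human-specific marker if you intend to credit the bone to your donor cells. That affects only how you describe the result, and you can book the dates you have listed.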